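An "uncoupling" mutation is meant to give pharmacologists a receptor that cannot signal. Yet cells overproducing one such β2 adrenergic receptor still give a substantial calcium response, probably because the cell amplifies the output of a few working molecules. A component designed to be silent may be far from silent in the assay that counts.

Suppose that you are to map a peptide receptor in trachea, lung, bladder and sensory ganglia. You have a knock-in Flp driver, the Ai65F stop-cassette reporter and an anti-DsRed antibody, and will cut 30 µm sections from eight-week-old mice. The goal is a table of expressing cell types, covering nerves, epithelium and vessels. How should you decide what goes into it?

Like the mutation, the stop cassette is trusted to give zero, while the reporter's own promoter and the antibody could make any remainder conspicuous. Your table would then gain false entries. The resemblance is only one of pattern, and the useful check here is to omit the driver.

Ai65F can produce reproducible tdTomato in vessels of the trachea, bladder and gut without Flp. The evidence is qualitative and the mechanism unknown, but regard such labeling as probable background.

1. Collect every organ on your list from reporter-only mice. A clean lung does not clear the trachea.
2. Match reporter copy number, staining and exposure, and identify vessels with lectin.
3. Compare genotypes one cell type at a time, since nerves can depend on Flp while adjacent vessels do not.
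4. Omit shared labeling unless in situ hybridization supports it. Consider developmental expression only for Flp-dependent label.
5. Check transcripts in unlabeled cells of each tissue before entering a negative, because one cross can report well in one ganglion and miss most expressing cells in another.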